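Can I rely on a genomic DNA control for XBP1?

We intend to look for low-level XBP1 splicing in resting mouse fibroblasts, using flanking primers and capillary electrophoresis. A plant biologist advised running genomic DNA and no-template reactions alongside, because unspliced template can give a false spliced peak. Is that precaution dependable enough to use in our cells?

Yes, use it as a measure of background. In Arabidopsis bZIP60 it reveals a faint peak that needs no splicing, although that effect isn't established for XBP1. It doesn't cover reverse transcription, so add IRE1-null cDNA if available. Check that your primers give the same unspliced amplicon from genomic DNA, match template inputs, and run replicates together with your samples. If the no-template reaction shows the peak, clean up and repeat. Once it's clean, count a fibroblast peak as splicing only when it stands clearly above that run's genomic signal.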